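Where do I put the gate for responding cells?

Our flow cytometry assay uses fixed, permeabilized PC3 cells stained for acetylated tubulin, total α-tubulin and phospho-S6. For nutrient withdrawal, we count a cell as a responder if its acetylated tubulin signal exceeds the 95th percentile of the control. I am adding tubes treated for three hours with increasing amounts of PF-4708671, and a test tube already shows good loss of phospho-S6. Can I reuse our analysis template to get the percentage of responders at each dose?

Best answer: That gate only catches cells that brighten, and these should get dimmer. You could score a real effect as no response.

Although both treatments silence S6K1, nutrient withdrawal lowers its Thr389 phosphorylation and PF-4708671 raises it. The proposed supporter of tubulin acetylation is cytoplasmic S6K1 lacking that phosphate. The inhibitor would shrink this pool, whichever instrument you use to look.

Gate on intact single cells and analyze the whole distribution. Set the detector so that vehicle cells sit well above background, leaving room for a downward shift. Calculate each cell's background-corrected ratio of acetylated to total tubulin, then divide each tube's median by the matched vehicle median. Expect values progressively below one with dose, and above one in a separate starved tube.

Blot sister samples for phospho-Thr389 and total S6K1. More Thr389 phosphorylation with less phospho-S6 is the signature of a working drug.

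The prediction rests on limited immunoblot evidence, so verify the acetylation shift on that blot too. A shift alone cannot distinguish this model from a catalytic requirement or an off-target effect.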